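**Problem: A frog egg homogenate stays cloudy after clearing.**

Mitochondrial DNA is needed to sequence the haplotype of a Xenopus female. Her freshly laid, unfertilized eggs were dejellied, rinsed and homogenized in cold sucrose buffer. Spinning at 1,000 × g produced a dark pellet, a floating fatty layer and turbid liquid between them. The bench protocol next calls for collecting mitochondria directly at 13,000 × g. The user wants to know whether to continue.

**Diagnosis:** Continue with the protocol. Cloudiness is expected, because mitochondria, other membranes and fine lipid droplets remain suspended after a slow spin.

Direct collection becomes doubtful when substantial nuclear DNA also remains suspended. That happens in moth thorax homogenates, where an intermediate spin, tuned around 6,000 × g, is used to discard nuclear material. Thorax, however, is full of nuclei. An unfertilized frog egg is one enormous cell with a single cell's chromosomes and many millions of mitochondrial genomes. Laid eggs have also left their follicle cells behind. Mitochondrial DNA already far outweighs nuclear DNA here, so discarding an extra pellet would sacrifice mitochondria for no useful gain.

**Remedy:**

1. Keep the tube on ice. Pass a pipette through the fatty layer and transfer the turbid liquid to a clean tube, leaving the yolk and pigment pellet undisturbed.
2. If visible yolk or pigment comes across, repeat the 1,000 × g spin for 10 minutes at 4 °C and recover the liquid again.
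3. Centrifuge at 13,000 × g for 10 minutes at 4 °C. Remove the supernatant and wipe any fat from the tube wall.
4. Gently resuspend the pellet in cold homogenization buffer and repeat that spin to wash it.
5. Extract DNA from the washed pellet with proteinase K digestion and your usual purification. Include RNase treatment, because eggs contain a great deal of RNA.
6. Quantify with a dye specific for double-stranded DNA, prepare a standard shotgun library, and sequence it.
7. Map the reads to the mitochondrial reference for the species, confirm coverage around the whole genome, and call the consensus.

If the yield is low, check that the eggs were fully broken and that the final pellet was not lost during washing, then increase the number of eggs if necessary.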